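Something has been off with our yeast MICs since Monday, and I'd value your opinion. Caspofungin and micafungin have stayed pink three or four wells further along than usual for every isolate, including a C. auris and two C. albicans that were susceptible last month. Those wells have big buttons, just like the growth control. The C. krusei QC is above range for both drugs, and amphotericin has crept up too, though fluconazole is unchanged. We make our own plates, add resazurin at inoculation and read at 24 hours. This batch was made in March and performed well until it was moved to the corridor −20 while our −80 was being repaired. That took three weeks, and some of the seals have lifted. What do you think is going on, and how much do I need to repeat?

The drugs in that batch have almost certainly lost potency during the three weeks at −20. Echinocandins and amphotericin keep poorly once diluted in medium, while fluconazole is very stable, which is just the pattern you have. Lifted seals make matters worse, as would a busy door or an automatic defrost cycle. The big buttons show real growth, so the resazurin isn't misleading you, and the shift in the QC strain argues against new resistance.

Take the whole batch out of use, including plates with intact seals, and hold the affected results. Make new plates from powder, or from stocks that never went into the corridor freezer. Then run an old and a new plate side by side with C. krusei ATCC 6258, C. parapsilosis ATCC 22019 and one of the C. albicans, using the same suspensions. If only the old plate reads high, you have your answer in 24 hours. If both do, suspect the stocks first, then check the inoculum count and RPMI, although unchanged fluconazole makes those two unlikely.

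Repeat the echinocandins and amphotericin for everything tested since Monday, plus anything else run on the moved plates since the last passing QC for those drugs. If there was no QC in that period, go back to the day of the move. Results from before the move can stand. Fluconazole can too, provided its QC was in range and the wells hadn't lost volume. Don't try to correct the MICs by subtracting dilutions, because the loss won't be uniform.

The error is toward false resistance, so tell the clinicians today about any reports already issued, in case someone was taken off an echinocandin. Retest the C. auris and sterile-site isolates first, using a commercial panel or a reference lab if new plates will take more than a couple of days.

Store the replacements in sealed bags at −70 or colder, ideally split between two freezers.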